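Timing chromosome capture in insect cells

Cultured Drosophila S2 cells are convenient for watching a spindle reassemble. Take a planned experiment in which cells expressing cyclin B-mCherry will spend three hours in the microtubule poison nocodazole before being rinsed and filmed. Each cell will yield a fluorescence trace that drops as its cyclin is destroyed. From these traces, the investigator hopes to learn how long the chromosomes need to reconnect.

Also film GFP-tagged Mad2, a checkpoint protein whose foci usually mark unattached chromosomes. In W303 yeast washed after three hours of nocodazole in raffinose/galactose, most cells completing cyclin B destruction start with foci remaining. Extra Mad2 or the destruction-impairing APC-A mutation reduces missegregation there, although both prolong mitosis and APC-A leaves many nuclei undivided.

If fly cells likewise start early, cyclin traces would understate reconnection times. Compare each cell's foci at degradation onset with untreated controls. Accept cyclin timing if foci form and clear beforehand, and otherwise classify cells individually.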